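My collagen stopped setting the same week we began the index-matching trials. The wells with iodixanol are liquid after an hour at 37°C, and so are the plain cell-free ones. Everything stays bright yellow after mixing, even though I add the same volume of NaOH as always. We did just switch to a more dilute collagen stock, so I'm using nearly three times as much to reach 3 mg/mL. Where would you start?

Start with the NaOH. Nearly three times as much acidic stock brings roughly three times the acid, and bright yellow phenol red means the mix is too acidic to set.

Recalculate the base from the new stock's datasheet, since its acid may differ too. On ice, with 10x buffer at a tenth of the final volume, add NaOH in small steps to pH 7.2 to 7.4, reducing the water to compensate. Confirm with pH paper and record the volume before adding cells. A test drop without iodixanol should set within about 30 minutes at 37°C. If it doesn't, try another lot.

Iodixanol can't explain the plain wells failing, but wells with it mixed in will probably stay liquid even at the right pH, because a few percent can block fibril assembly. Set those gels without it and soak it in afterwards, checking on a cell-free gel that it stays intact for your imaging period.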